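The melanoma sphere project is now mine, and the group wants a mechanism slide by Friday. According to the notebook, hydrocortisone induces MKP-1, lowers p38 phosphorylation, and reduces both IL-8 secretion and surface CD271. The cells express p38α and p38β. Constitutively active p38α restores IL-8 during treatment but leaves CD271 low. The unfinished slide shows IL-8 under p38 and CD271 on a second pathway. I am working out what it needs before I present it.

I cannot justify that second pathway yet. IL-8 validates the construct only for p38α outputs, and CD271 might depend on p38β, which nobody restored. I will deplete each isoform alone, check that its partner is intact, and measure both readouts together. I will also silence MKP-1 under hydrocortisone, remembering that it acts on JNK and ERK too, and test two distinct p38α/β inhibitors without steroid. If these point to p38β, I will attempt a rescue with it. Friday's slide will say that p38α was insufficient and that family involvement remains open.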